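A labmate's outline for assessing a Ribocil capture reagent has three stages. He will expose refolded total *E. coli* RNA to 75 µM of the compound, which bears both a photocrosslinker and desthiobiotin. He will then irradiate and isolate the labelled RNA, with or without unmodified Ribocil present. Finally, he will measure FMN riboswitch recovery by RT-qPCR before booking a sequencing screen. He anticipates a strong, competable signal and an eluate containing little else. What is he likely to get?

Move the tagging step to after crosslinking before booking that screen. He will probably see his competable riboswitch signal, but the eluate can also contain substantial unrelated RNA. This background needs no Ribocil, and probably comes from weak tag or linker contacts that irradiation fixes. Free ligand reduces target recovery about equally for pretagged and alkyne probes, so his test will not reveal it.

He can see it by running the present reagent, its ligand-free version and DMSO, then measuring two unrelated transcripts alongside the riboswitch. If both compounds recover the unrelated RNAs equally, well above DMSO, he has ligand-independent background.

For the screen, he should crosslink a diazirine-alkyne probe, ethanol-precipitate, attach desthiobiotin azide by copper-catalysed click chemistry, precipitate again and capture. Taken together, these steps give two- to threefold better RT-qPCR selectivity, though not a background-free eluate. Handling can cost about half the material, yet target recovery stays comparable with 5–10 µg of input. I recommend that route, sequenced against an equal concentration of matched ligand-free alkyne.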